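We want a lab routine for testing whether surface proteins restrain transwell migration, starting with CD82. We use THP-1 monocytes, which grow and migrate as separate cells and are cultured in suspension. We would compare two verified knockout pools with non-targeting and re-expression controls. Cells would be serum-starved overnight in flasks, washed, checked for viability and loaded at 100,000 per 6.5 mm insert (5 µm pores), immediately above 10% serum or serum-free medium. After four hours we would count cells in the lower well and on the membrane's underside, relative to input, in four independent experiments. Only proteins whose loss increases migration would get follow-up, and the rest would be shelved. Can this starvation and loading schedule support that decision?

Since a negative result shelves a protein, I need to know whether this schedule could hide an increase in migration. Starving and then immediately loading is also routine for adherent cells, where harvesting can strip surface proteins and break the contacts through which they act. That could make controls resemble knockouts. These THP-1 cells, however, stay in suspension and are only washed. They meet no protease and migrate singly, so I see nothing that a recovery period would need to restore.

Could starvation leave the knockouts too sick to move? Viability is checked after starvation, so differential death would be visible before loading. Serum versus serum-free wells will also show whether the cells remain responsive.

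Next I consider crowding. A 6.5 mm insert has about 33 square millimetres of membrane, and 100,000 cells roughly 13 µm across cover about 13 square millimetres. That is well under a monolayer, so access to pores should not flatten the differences. Cells that size should settle through a few millimetres of medium in tens of minutes at most, leaving most of the four hours for crossing.

The serum gradient will decay, but serum proteins diffuse only a millimetre or two in that time, so I expect a useful gradient to persist. If serum drives migration strongly enough to mask a restraint, the serum-free wells offer a low baseline against which increased motility can show. Four hours is also short beside a doubling time of well over a day, so growth differences cannot contribute much.

Losing CD82 could change adhesion, and thus whether cells drop off after crossing. Counting both the underside and the lower well covers that. Two verified pools and re-expression address editing artefacts, and four independent experiments show whether an increase repeats.

I find nothing in the schedule that undermines the decision about which proteins restrain THP-1 migration in this assay. I would run it as planned.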